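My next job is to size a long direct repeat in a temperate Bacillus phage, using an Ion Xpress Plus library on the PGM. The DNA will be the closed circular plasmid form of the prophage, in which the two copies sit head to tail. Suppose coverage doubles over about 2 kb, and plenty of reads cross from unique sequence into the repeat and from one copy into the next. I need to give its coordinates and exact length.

A Bacillus phage, a long repeat and Ion Torrent reads remind me of the trouble with mapping virion ends. There, a strong read-edge peak can lie about 75 bp inside the tip of the linear DNA, so the repeat comes out short.

My molecule is a closed circle, though, and these boundaries are internal joins. It has no tips to go missing from the library. Nor would a nick or fragmentation hotspot mislead me, because I'll read each join from the sequence running through it, wherever the fragments happen to start.

So this is an ordinary tandem duplication. I'll use the doubled depth to find it, then align the reads that cross the two outer boundaries. Split alignments at the head-to-tail join will show where the last base of one copy meets the first base of the next. The unit length is the last coordinate minus the first, plus one. I'll write both copies into the circular assembly and report the coordinates and exact length straight from the reads.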